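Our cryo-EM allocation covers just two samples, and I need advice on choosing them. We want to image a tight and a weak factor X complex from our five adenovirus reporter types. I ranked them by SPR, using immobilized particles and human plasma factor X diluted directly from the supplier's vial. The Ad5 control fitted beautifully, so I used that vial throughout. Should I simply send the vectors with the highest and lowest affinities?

Secure the ranking before spending microscope time. Your vial may contain active factor Xa, which can distort SPR for certain types even when your control behaves perfectly. Block it irreversibly with 125 µM GGACK for 30 minutes on ice, then dialyze cold into calcium-containing binding buffer and requantify. Rerun all five vectors on new surfaces with that preparation, and choose the extremes among those that fit well. This effect has been noted in practice but not quantified, so your order may hold. A mock-treated series on its own fresh surfaces will show whether Xa mattered.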